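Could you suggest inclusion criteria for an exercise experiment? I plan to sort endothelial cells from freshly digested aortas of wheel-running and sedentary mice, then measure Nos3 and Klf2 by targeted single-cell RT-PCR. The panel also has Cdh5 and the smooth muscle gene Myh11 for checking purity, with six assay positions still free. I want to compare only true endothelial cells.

Sort smooth muscle from each digest too, and judge Myh11 by its level against those cells. Fresh mouse aortic endothelium is weakly Myh11-positive throughout in this assay, for reasons still unclear, so demanding a negative result would empty both groups.

Plot the populations together. Given a clear gap, retain Cdh5-positive cells with weak or undetected Myh11, and flag any reaching muscle levels as ambiguous. Use four spare positions for endothelial Gpr116 and Eltd1 and the aortic muscle genes Lgr6 and Mrgprf. If retained cells express the first pair and little or none of the second, compare your runners and controls.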